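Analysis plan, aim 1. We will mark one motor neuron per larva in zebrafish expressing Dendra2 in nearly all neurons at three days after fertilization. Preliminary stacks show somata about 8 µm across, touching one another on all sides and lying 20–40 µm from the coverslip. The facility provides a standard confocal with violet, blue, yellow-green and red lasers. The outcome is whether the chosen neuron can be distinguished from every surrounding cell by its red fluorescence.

The usual first choice would be a small 405 nm spot at minimal power. We reject it because conversion occurs along the whole illumination cone, reaching somata above and below the target.

We will instead use primed conversion, which needs both blue and red light and concentrates near their common focus. A 60x NA 1.30 silicone objective is required, since the converted zone becomes about three times deeper near NA 1.05. The light path needs no modification.

Power at the sample will be 3 µW at 473 nm and 1.5 mW at 635 nm. Both lines will simultaneously scan a 4 µm circle centered in the soma, at 2 µs per pixel. We will check with 559 nm excitation between bouts, initially allowing up to a minute. Spare larvae will establish the shortest detectable exposure.

A larva will pass only if orthogonal z-stack views show a single red soma. The expected axial width, roughly 4–8 µm, rests on gels, and reliability in animals is not established. We will therefore report all attempts, with target depths.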